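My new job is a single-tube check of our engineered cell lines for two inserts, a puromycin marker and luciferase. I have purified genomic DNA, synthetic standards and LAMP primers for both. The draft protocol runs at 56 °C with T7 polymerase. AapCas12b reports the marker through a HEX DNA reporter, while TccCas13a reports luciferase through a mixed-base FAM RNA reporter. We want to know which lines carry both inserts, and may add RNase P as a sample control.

Each color appears when an enzyme recognizes its target and starts cutting nearby reporters. FAM therefore tells me that RNA was cut, without telling me which enzyme cut it. Activated AapCas12b can cleave mixed-base RNA while leaving poly(U) intact, so a marker-only line could seem to carry luciferase.

Whether this happens in one tube varies between labs. My first run will be the full mix with abundant marker standard alone, beside a water blank. The blank by itself would miss the problem, since it never activates Cas12b.

If FAM stays flat and each enzyme cuts only its own reporter, I can keep the draft. If FAM climbs, and still climbs when I omit Cas13a, luciferase moves to HheCas13a with poly(U), and AapCas12b gets poly(T). Before adopting that design, I will screen primers and guides to confirm that HheCas13a signals in one pot, then repeat the marker-only run.

TccCas13a could then report only RNase P, in a third color. The marker would also light that channel, so it must itself count as evidence of a valid sample. A completely dark tube would be invalid.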